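Two contacts clasp the adhesion protein vinculin shut. Weaken only one, and the purified protein still fails to form droplets with its partner talin, because the other holds. Judged by droplets alone, a real restraint seems to do nothing.

Aphids can grow poorly on virus-infected plants because they are put off feeding. In plants with defective antiviral silencing, they feed but appear to be poisoned instead, and a balance cannot tell the difference. In both cases, a second cause keeps the reading steady.

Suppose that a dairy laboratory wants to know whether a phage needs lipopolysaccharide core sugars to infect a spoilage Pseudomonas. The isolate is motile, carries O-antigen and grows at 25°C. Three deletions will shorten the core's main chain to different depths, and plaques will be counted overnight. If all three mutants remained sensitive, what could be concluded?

Plaques, like droplets and aphid weights, are an end result that more than one mechanism can sustain. The plant is the closer match, since a mutation may bring the substitute into play. O-antigen hangs from the core and screens the membrane's proteins, so each truncation could uncover a receptor that the phage normally cannot reach. An essential sugar would then seem dispensable. This can happen in Salmonella, though here it is only a suspicion.

Sensitive truncations therefore leave the original isolate's requirements unresolved. Remove a core side branch that spares O-antigen, if this core offers one. In Salmonella Typhimurium the gene is waaB, but Pseudomonas will need its own choice. Confirm a normal O-antigen ladder on a silver-stained gel, and measure adsorption as well as plating on every strain, including those that plaque. Resistance in the branch mutant, reversed by restoring the gene, would show that normal infection needs that sugar.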